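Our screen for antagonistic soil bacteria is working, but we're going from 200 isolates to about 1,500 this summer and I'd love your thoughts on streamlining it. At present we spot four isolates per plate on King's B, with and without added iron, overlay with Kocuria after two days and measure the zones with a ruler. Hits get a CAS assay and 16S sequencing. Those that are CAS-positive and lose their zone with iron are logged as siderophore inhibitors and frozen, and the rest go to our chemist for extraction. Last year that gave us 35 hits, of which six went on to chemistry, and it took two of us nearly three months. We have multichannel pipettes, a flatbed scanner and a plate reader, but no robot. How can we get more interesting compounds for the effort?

I'd save time with denser plates and loosen your siderophore rule. Many of those 29 hits probably are siderophores, but iron can also switch off antibiotic production.

1. Grow and freeze isolates in 96-well plates, then spot 24 per rectangular plate by multichannel, including a positive control.
2. Screen on plain King's B and a contrasting iron-supplemented medium, such as R2A, to bring out different compounds.
3. Scan the overlays and score zones as absent, small or large. Retest only hits, with and without iron.
4. For iron-suppressed hits, extract small low-iron cultures with ethyl acetate, which leaves pyoverdine behind. Other siderophores can carry over, so prioritise extracts that still inhibit with iron added. Try your frozen 29 first to see whether this pays.
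5. Use 16S, inhibition profiles and, if available, LC-MS to remove duplicates and known compounds before large extractions. Keep CAS-positive hits, since many also make antibiotics.

Pilot this with last year's 35 to check that they still show up. Expect about 45 candidates plus any from step 4, so warn your chemist.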